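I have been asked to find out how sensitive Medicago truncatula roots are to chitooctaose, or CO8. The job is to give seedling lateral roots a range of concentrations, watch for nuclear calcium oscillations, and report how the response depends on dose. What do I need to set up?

Normally I would plot response against what I added, but these roots remove about half the CO8 in 10 minutes, so that is just a starting dose. Acetazolamide slows the loss and makes the calcium response earlier and more sensitive. I'll give it at 1 mM for 30 minutes beforehand and keep it at 1 mM with the CO8. Since it might also sensitise roots directly, I won't call that curve the true sensitivity. I'll run parallel roots in 0.1% DMSO, match the solvent, and report both curves.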